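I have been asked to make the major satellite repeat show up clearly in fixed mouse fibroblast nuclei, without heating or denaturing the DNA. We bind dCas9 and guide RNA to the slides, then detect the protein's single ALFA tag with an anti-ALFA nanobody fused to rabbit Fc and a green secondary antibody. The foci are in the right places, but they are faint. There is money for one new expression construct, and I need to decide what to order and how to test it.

My instinct is to add just a few tags and leave dCas9 as undisturbed as possible, but that would waste the order. Three adjacent tags are about as bright as one, perhaps because the antibodies crowd each other. From three to twelve, brightness rises almost in proportion to the count, so three at each end would give me only half the signal of six at each end. I should stop there, because twelve at each end labels more weakly and raises background. Short linkers won't make up for missing copies.

1. I will order six ALFA tags, dCas9, six more ALFA tags and a histidine tag, in that order from the N terminus, with the customary five-residue glycine-serine linkers between copies.
2. I will assemble the complex with Atto550-labelled tracrRNA, bind it to the nuclei, wash, post-fix and block as usual.
3. The Fc fusion, or minibody, goes on at 1:500 in 1% BSA/PBS for one hour at 37°C in a humid chamber, followed by three five-minute PBS washes.
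4. Alexa 488 anti-rabbit antibody follows at 1:100 for one hour at 37°C. Then I will wash, dehydrate, air-dry and mount with DAPI.
5. With old and new proteins at the same concentration, I will image 25 to 50 nuclei each and confirm that green and red foci coincide.
6. I will calculate (green foci − green background) / (red foci − red background), taking background inside the nucleus but away from foci. Poor DNA binding can hide in that ratio, so I will also inspect absolute brightness and background.

I am hoping for roughly five times our present signal. The evidence is thin and concerns an abundant plant repeat, so my own comparison must settle whether it holds in mouse. I will also titrate both antibodies against a no-guide slide.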